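A rat ignores every filament you press against its chin, and you write "numb". That may be quite wrong. Filament sets for paws often stop at 15 g, while a feeding rat's chin may need 16 to 32 g to provoke a flinch. Extend the series to 40 g and many such animals respond.

Whenever a test's range comes from a more responsive subject, a difference of degree can pass for a complete absence. Take that thought to another bench.

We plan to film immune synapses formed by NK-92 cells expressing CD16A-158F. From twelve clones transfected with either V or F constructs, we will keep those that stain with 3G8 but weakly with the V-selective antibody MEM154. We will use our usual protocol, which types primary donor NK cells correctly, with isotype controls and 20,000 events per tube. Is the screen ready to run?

Notice where the pass mark comes from. Donor cells are our paw, the responsive material on which the scale was set. The transfectants, with CD16 staining some 10- to 100-fold lower, are our chin. A V clone could give almost no response, enter the F collection, and supply films of the wrong receptor. Unlike the rat tester, though, we have no proven way of pressing harder.

So the screen is not ready. MEM154 can be weak on clearly 3G8-positive 158V transfectants, probably because their receptor is sparse, however well it types donors. Use 3G8 to find the expressing clones, then choose among them by sequencing cDNA across residues 48 and 158. Run parental cells and a control without reverse transcriptase alongside, and film only clones whose sequence reads F.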